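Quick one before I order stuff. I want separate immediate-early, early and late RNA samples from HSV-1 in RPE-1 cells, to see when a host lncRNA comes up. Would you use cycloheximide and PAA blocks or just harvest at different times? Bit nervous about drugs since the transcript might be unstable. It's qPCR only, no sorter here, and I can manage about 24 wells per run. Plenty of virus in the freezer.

I'd use a synchronised time course, with one PAA condition, and skip cycloheximide for now. Cycloheximide can stabilise short-lived RNAs and induce stress transcripts, so your lncRNA could rise without any help from the virus. Timing gives you enriched rather than pure classes, since cells can start viral expression hours apart even when entry is synchronised, but it directly answers when the transcript comes up.

With plenty of virus, use about MOI 20, which helps cells start closer together. Bind for an hour at 4°C, wash cold, add 37°C medium and call that zero. Harvest infected and identically handled mock wells at 2, 4 and 8 h for roughly immediate-early, early and late, plus 1 and 12 h to bracket them. In duplicate that's 20 wells. Use the last four for infected and mock wells with PAA at 300 µg/ml from time zero, harvested at 8 h. Neutralise the PAA stock, as it's acidic. A 12-well format gives plenty of RNA, and separate plates for each time spare the others from cooling. Do three independent runs.

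If the first stages blur too much, shifting from the cold straight to 39°C and holding there may tighten onset. Check that in RPE-1 by staining for ICP4 over the first few hours at both temperatures. Keep mocks at 39°C too, as heat alone could change your lncRNA.

Order primers for ICP27 as immediate-early, TK or ICP8 as early, and gC as true late. PAA should sharply reduce gC while sparing the earlier markers. If it also prevents the lncRNA rise, induction probably depends on viral DNA replication or late products.

Normalise to 18S with equal RNA input, because host shutoff depletes GAPDH and actin. Use DNase, random priming and no-RT controls, particularly as these viral targets lack introns.

The main trap is that HSV-1 disrupts host transcription termination, so read-through from an upstream gene can look like lncRNA induction. Check the locus and order a primer pair in the gap upstream, plus a junction-spanning pair if your transcript is spliced.

If it rises by 2 h, try UV-inactivated virus next to separate a response to entry from one needing viral expression. Cycloheximide, at 50 to 100 µg/ml from 30 minutes before infection, is then worthwhile for asking whether new protein is required, provided the drug-only control stays flat.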